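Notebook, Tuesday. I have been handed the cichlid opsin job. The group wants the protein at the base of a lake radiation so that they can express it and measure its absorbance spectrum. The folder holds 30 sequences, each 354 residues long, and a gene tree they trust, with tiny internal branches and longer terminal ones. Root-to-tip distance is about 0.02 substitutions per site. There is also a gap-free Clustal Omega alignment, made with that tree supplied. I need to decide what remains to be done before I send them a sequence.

The first thing is to check divergence and gap frequency, because they decide whether the aligner deserves any attention. I have a height of 0.02 and no gaps. That means about seven substitutions along a typical path from root to tip, so the correspondence between residues is plain.

I would worry if the height were near one substitution per site and indels approached 0.05 per substitution, on a star-like tree. Under those conditions, giving Clustal Omega or PAGAN the correct guide tree can make the root worse while helping other nodes. Homologous residues can also land in different columns and pad the ancestor. I would then realign with MAFFT L-INS-i and compare against PRANK run with the trusted tree. These opsins share the tree shape and the root target, but have neither the depth nor the indels. Another aligner should simply hand me the same columns, so I am keeping the existing alignment.

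Here is the work, in order.

1. I will look over the alignment once to confirm that the sequences are complete and their names match the tree's tips.
2. I will confirm the rooting and identify the node that the group means by the base of the radiation.
3. I will choose an amino acid substitution model and run marginal maximum-likelihood reconstruction on all 354 columns, using the trusted tree. Indel inference has nothing to resolve.
4. I will take the most probable residue at each site and list any credible alternatives, paying particular attention to sites near the retinal, since those could shift the spectrum.
5. I will verify that the exported ancestor is 354 residues long and closely resembles the living fishes' proteins.
6. I will send the sequence with its site probabilities and a record of the settings.

There is no close choice between pipelines to settle by simulation, so I can start the reconstruction today.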